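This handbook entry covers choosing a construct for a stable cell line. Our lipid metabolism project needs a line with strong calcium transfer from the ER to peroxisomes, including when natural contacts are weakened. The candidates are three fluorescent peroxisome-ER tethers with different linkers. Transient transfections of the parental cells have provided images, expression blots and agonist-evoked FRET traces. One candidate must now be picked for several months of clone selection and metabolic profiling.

Picking the biggest response at equal expression is customary, but native contacts can flatter a weak tether, and linkers can change localization.

1. Retest every candidate and a non-bridging control under control and ACBD5 siRNA, because tethers that look alike normally may rescue differently.
2. Match tether signal on peroxisomes, because total expression includes mistargeted protein.
3. Compare at similar distances from the nucleus, because relocated peroxisomes may meet different ER.
4. Choose on reproducible rescue, without crediting spacing. Evidence for this procedure is limited, so confirm the ranking in independent transfections.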